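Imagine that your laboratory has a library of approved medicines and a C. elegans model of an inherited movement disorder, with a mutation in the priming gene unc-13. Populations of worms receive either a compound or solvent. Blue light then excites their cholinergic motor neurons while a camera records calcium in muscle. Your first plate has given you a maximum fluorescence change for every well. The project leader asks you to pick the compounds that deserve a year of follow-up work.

Before you rank anything, ask what separates your mutant from a healthy worm. It may not be the maximum. Animals with almost no evoked synaptic current can produce a normal calcium peak, probably because their muscles are more excitable. Don't count on a larger peak either. What they do poorly is keep going, presumably because they exhaust their usable vesicles. Your screen should therefore measure endurance.

Put about 1,000 animals in each well, include solvent-treated mutant and wild type, and run at least three independent replicates. Take a baseline, then illuminate for about 120 seconds. Healthy pools peak near 10% ΔF/F₀ within 20 seconds and then sink gradually. Don't borrow the much faster timing of single worms. Keep the blue light on even with a slow-closing channelrhodopsin, because yellow imaging light closes it.

Next, subtract the offset that blue light adds, and confirm that worms grown without retinal give flat traces. Express each recording as a fraction of its own peak, N(t) = ΔF(t)/ΔF(peak). When you plot mutant minus wild type, fatigue should pull the curve below zero after roughly 20–25 seconds.

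Now take mean N(t) over 90–120 seconds as your index. Shift that window to where pilot controls are best separated relative to their scatter, lock it, and measure the gap for your strain. For each compound, use the index to calculate:

Rescue = (treated mutant − solvent mutant)/(solvent wild type − solvent mutant).

Zero means no improvement, and one means a wild-type score. Keep compounds that repeatedly move toward wild type by more than, say, three standard deviations of the solvent-treated mutant wells. Inspect peak size and timing too, since a feeble or late response can masquerade as endurance.

The underlying patterns come from few alleles, and the index and hit rule are untested, so validate both on new controls. Finally, a corrected trace doesn't prove corrected priming. Take your best compounds to electrophysiology before committing that year.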